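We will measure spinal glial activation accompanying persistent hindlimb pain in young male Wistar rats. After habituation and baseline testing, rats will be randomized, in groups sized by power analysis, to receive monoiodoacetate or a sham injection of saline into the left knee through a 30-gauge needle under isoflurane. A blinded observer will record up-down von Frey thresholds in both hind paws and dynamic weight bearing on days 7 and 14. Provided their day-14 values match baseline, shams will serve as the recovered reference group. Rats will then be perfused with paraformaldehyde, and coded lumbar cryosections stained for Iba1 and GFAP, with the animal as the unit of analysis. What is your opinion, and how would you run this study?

Iba1 and GFAP staining reflects the abundance, shape and marker content of microglia and astrocytes. Both proteins are present in normal cord, and neither measures pain itself, so the result rests on what the monoiodoacetate group is compared with.

The main question is whether shams could behave normally while their glia remain activated, shrinking the difference. Glial changes can outlast hypersensitivity, which would be a real concern after sham surgery involving cut skin and retracted muscle. Here, though, the insult is one saline injection through a 30-gauge needle, which should cause only brief irritation and is unlikely to leave substantial spinal activation two weeks later. Both groups also receive the same puncture and isoflurane, so any small residue belongs in the comparison. A naive group would be needed to claim that shams equal untouched animals, but your aim does not require that.

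Repeated von Frey testing is mild and shared by both groups, so it is unlikely to create a staining difference. Fixation and autofluorescence can alter apparent intensity, but should not track treatment in identically processed, coded tissue. Young rats will grow, which may shift thresholds and absolute limb loads, but concurrent shams and measurements from both hind limbs help distinguish growth from lingering pain on the left.

Monoiodoacetate can injure sensory fibres as well as cartilage, particularly at higher doses. That would complicate a claim about purely joint-derived pain, but you are asking only what accompanies persistent pain. Day 14 is a reasonable time to look, although astrocyte changes may lag behind microglial ones, so unchanged GFAP would speak only for that day.

I would run the study as planned, and I am fairly confident the saline shams are a suitable reference. Greater ipsilateral dorsal horn staining alongside lower thresholds and reduced left limb loading would support glial activation accompanying the pain, without showing that glia cause it.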